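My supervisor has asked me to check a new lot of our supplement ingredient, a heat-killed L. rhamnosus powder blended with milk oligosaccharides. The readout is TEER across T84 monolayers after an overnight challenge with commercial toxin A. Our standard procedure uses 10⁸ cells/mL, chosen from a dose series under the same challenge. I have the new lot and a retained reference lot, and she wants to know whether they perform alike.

Does this dose need rethinking? With live lactobacilli growing overnight alongside oligosaccharides, I would titrate around 10⁵ cfu/mL, because heavy inocula can hide their joint protection. But this powder is heat-killed. It cannot multiply or ferment the sugars, so a small dose stays small, and our working concentration was already chosen under challenge.

I'll follow the standard procedure at 10⁸ cells/mL. Both lots go on the same plate in replicate, beside untreated and toxin-only wells. Then I'll divide final TEER by baseline and compare the lots against our usual acceptance limits.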